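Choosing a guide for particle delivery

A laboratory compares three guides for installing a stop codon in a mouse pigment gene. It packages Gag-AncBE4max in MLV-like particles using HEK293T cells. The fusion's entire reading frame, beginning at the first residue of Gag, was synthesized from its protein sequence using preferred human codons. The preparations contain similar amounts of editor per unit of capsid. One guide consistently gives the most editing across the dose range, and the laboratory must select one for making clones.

A hasty assessment would blame the weaker preparations on Gag's coding sequence and send the laboratory off to rebuild a plasmid that needs no such change. That concern applies when an editor is fused to native viral Gag and produced in human cells. The two are translated together, so viral codons can restrict cargo even though the editor expresses well separately. Humanizing the fusion's Gag is then worth testing before blaming the deaminase or repair.

Here, the synthetic reading frame already includes Gag, leaving no native segment in the fusion to replace. The separate helper needs no recoding. All three preparations also share one fusion and have similar editor loading.

The ordinary guide comparison is therefore appropriate. At a matched particle dose, calculate the fraction of reads carrying the intended stop codon in each replicate. Inspect bystander changes and indels, and choose the leading guide if its products are acceptable. Use the lowest dose that makes clone recovery practical, and record the efficiency together with the formulation and dose.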